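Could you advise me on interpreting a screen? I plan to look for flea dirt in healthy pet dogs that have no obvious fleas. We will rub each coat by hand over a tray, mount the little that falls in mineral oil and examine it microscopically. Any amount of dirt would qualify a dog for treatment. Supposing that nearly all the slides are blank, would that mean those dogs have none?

No. In such brushings, wet blotting paper reads positive more often than microscopy, mainly with light contamination. Before mounting anything, put half the debris on white blotting paper and mark crusts and dirt-like particles at ×40. Add three drops of sterile water, let it dry for ten minutes and look for reddish halos. Those from bloody crusts are false positives, and those from unmarked spots are inconclusive. Halving can lose traces, so it may not beat one whole-sample test. Still, if the extra halos come from dirt, start by testing halves both ways and accepting either positive.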